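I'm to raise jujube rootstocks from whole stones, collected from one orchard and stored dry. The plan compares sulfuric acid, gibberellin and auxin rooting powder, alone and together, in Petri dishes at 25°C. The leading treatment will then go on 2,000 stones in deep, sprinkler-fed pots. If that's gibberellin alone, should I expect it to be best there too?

One test setting is standing in for another, and it may reward different qualities. In neuroscience, merely changing which time points are sampled can reverse whether real or simulated grid cells show the clearer activity pattern.

My dishes could tilt things likewise. With stony Cordia boissieri seed, gibberellin alone can win in dishes yet fail in soil, where the three-part treatment succeeds. Leaching is probably involved. For jujube I can only suspect this, but I risk many empty pots.

I won't assume the ranking holds, or drop any step, before a sprinkler trial. After calibrating acid time, I'll pot about 70 stones each untreated, singly treated, with acid plus gibberellin, and with all three, applying acid first and powder last. Live seedlings after at least two months will decide.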